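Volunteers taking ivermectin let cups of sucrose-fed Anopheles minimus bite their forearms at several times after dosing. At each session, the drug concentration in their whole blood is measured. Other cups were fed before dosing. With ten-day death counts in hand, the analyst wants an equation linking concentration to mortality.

Each death arises from background causes, with probability b, or otherwise from the drug, with probability p. Survival is therefore (1 − b)(1 − p). Taking log-odds of p as linear in log concentration C, with slope h, gives:

mortality = b + (1 − b) × C^h / (LC50^h + C^h).

Plasma meals would raise p in An. minimus but lower it in An. dirus. Prolonged vitamins also lower p in An. dirus, whereas stopping at 48 hours largely preserves p and may reduce b. These unsupplemented females bit people directly, so fit the equation unadjusted.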